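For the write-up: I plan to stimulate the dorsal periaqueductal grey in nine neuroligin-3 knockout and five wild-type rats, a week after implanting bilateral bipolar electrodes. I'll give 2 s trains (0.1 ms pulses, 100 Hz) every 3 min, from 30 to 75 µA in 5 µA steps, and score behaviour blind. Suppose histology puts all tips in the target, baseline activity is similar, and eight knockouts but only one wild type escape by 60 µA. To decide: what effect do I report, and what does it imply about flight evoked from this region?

Escape by 60 µA occurs in 8/9 knockouts (89%) and 1/5 wild types (20%). Scoring is blind, placements are on target and baseline activity is similar, so neither misplaced electrodes nor general hyperactivity is a good explanation.

Might knockouts flee from stimulation anywhere in the brain? That would require the escape to arise independently of the tissue being activated. However, brief pulses of tens of microamps through bipolar electrodes act locally, over roughly a few hundred micrometres, and the tips sit in a structure whose activation characteristically produces flight. Recruitment of that circuit is much the likeliest explanation.

I will report a difference of about 69 percentage points (two-sided Fisher's exact p ≈ 0.02), noting that its size is imprecise with these numbers, and plot the cumulative proportion escaping against current. The conclusion is that neuroligin-3 knockouts have a lower threshold for flight evoked from the dorsal periaqueductal grey, consistent with greater responsiveness of this region or the escape pathway it drives.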